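A T cell meeting a healthy spleen cell can discharge its granules yet make almost none of the signalling protein TNFα. Making that protein probably takes a stronger stimulus than healthy cells provide. A screen that reads only TNFα can therefore clear a receptor that recognises normal tissue.

Microbiologists face something similar when judging E. coli capsule production by eye. A heavy producer can form barely slimy colonies, probably because it keeps its polymer attached and slime depends on shedding. In both cases, a true positive has to clear an additional hurdle to be noticed.

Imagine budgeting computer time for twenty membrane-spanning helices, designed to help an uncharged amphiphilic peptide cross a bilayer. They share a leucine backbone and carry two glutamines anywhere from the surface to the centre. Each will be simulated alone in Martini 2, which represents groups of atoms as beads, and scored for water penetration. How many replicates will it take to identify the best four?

Before counting replicates, notice that this score sets a hurdle of its own, and repetition cannot rescue candidates that consistently fail it. Helping the peptide is the counterpart of recognition or capsule production, while letting in water is the counterpart of TNFα or slime. Water entry can be greatest with polar residues only partway down, so more runs might simply make us surer about rejecting better, deeper designs. Experience differs among laboratories, and the budget should include a check.

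Polar residues at the centre can ease crossing by leaving fewer oily lipid tails in the way, even though no water enters. So count tail beads too, within 2.0 nm sideways of the helix and 0.5 nm of the membrane's midplane. Begin with a few runs of at least a microsecond per design, plus a polyleucine reference, and use their scatter to choose enough replicates to resolve differences of a few percent. Rank by tail loss, separate close candidates by water, and favour deeper residues if still undecided. Reserve time for free-energy calculations on the four finalists and the wettest design.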